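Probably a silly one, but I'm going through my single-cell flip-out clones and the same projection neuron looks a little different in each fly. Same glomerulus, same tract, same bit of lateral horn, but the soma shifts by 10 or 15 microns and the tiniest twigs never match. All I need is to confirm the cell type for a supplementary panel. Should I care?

No, that's normal variation. Somata get jostled around the cell body rind during development, so shifts of 10 to 15 microns are unremarkable, and the finest twigs differ even between the two sides of one brain. Projection neuron type is defined by the glomerulus, tract and main axonal arbor, and yours all agree.

For the panel, show one clean representative clone with the glomerulus and lateral horn outlined, and give those criteria and the number of clones and flies in the legend.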